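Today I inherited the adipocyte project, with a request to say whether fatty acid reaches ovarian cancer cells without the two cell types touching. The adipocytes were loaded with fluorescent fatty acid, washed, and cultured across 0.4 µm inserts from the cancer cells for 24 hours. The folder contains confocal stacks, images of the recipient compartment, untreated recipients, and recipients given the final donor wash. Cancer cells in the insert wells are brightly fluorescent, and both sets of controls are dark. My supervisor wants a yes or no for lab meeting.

The standard approach is to read the answer straight from the insert wells, and its weakness is that the membrane sorts carriers by size as well as separating cells. Large microvesicles or released droplets may stay on the donor side. That becomes a problem when recipients are dark and someone concludes that contact is required, or when insert signal is treated as the total amount transferred. In those cases I would need unfiltered conditioned medium for comparison.

These recipients are bright, though. Enough label crossed to be seen, which makes sense for adipocytes, since they release plenty of fatty acid that can travel on albumin. Holding back carriers could only have lowered the signal. There is no missed transfer to explain for a yes-or-no question, so I will analyze the inserts as usual.

1. I will inspect the recipient compartment images for stray adipocytes, which would point to a damaged membrane or a pipetting slip.
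2. I will verify that samples and controls were acquired with identical settings.
3. I will go through the confocal stacks to make sure the fluorescence lies inside the cancer cells.
4. I will outline the recipients, measure their mean intensity, and subtract the background from untreated cells.
5. I will measure the final-wash controls in the same way, to document that leftover dye does not account for the signal.
6. I will summarize by independent culture, so that many cells from one well do not count as many replicates.

Provided those checks hold, my answer is yes: labeled lipid passes from these adipocytes to the cancer cells without contact. I will leave the carrier unnamed, because crossing the membrane does not distinguish albumin-bound fatty acid from small vesicles. The existing experiment answers what I was asked, and I can go on to make the slide.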